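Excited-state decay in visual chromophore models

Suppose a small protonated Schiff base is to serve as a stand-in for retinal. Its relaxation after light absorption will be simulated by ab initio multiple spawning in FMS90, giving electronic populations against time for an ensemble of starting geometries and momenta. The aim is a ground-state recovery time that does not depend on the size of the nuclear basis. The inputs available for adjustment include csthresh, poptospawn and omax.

Lower the coupling threshold, csthresh, until the populations stop changing, while holding omax at 0.6 and the minimum spawning population, poptospawn, at 0.01 or below. A poor csthresh can displace the curves more than omax does.

Loosening works for the coupling and population criteria, but omax has no loose direction. A new function needs an overlap above omax with its parent at birth, and below omax with existing functions after back-propagation. Easing either requirement stiffens the other. In a two-dimensional model of the butatriene cation, useful spawns are consequently lost at both 0.1 and 0.9, and transfer slows. Whether full-dimensional chromophores suffer likewise is unestablished, but staying within roughly 0.4–0.6 is a cheap precaution.

For a new chromophore, run some identical initial conditions at both 0.4 and 0.6. Compare the populations and tally accepted and rejected spawns, since missing functions leave no warning in the norm or energy. Retain 0.6 if the curves match. Otherwise, confirm the difference with more initial conditions and identify the rejecting test. Try a lower omax for the parent test and a higher one for the redundancy test.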